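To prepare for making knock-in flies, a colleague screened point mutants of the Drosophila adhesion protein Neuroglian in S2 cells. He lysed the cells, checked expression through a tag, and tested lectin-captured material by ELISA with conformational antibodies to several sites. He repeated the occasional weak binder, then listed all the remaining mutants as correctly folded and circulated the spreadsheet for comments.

**Review:** The mutants he accepted are the ones that still need testing. Binding after detergent extraction and lectin capture can conceal defects apparent in membrane-associated protein, sometimes most of those in a region. He should run the same panel on fixed, permeabilized cells by flow cytometry. In both assays, he should subtract mock, normalize to wild type, and flag adequately expressed mutants when every antibody falls below 50%. The formats may well agree, but until he compares them, his spreadsheet should say "binding retained in captured lysate" in place of "correctly folded."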